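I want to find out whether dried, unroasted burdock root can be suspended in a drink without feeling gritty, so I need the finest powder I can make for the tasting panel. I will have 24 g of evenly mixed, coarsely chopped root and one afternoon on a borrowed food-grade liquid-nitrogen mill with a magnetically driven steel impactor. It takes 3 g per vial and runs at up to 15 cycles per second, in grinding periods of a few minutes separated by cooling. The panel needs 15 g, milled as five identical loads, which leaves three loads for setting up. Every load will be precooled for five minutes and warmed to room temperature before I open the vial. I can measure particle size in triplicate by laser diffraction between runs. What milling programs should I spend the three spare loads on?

With only three loads, I can afford to ask about two settings, and the obvious ones are impact rate and total grinding time. My first instinct is to fix the rate at 15 cycles per second and try short, medium and long runs, but that assumes the fastest setting grinds best.

It may not. The impactor is pulled back and forth magnetically and has to cross the vial before the field reverses. At the top rate, a bulky charge of chopped root could slow it enough to shorten the stroke, giving more blows but weaker ones. Tough fibres may need the harder blows, and those surviving fibres are what the panel would feel. A series of durations at one rate could level off and persuade me that I had reached the material's limit when I had only reached that setting's limit.

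Other explanations for a coarse result seem less pressing. The root is evenly mixed and the loads are equal, so they should be comparable. Precooling and pauses should keep it brittle, and warming the closed vial prevents condensation from clumping the powder. Triplicate readings will show measurement scatter, though not variation between loads, so I should ignore small differences. I will judge by the size below which 90 percent of the volume falls, since a good median can hide a gritty tail.

Time also limits me. With two-minute grinding periods and one-minute pauses, three periods take 13 minutes including precooling, and six take 22. Even if the panel loads need the longer program, all eight use under three hours of mill time, although warming and measurement will make the afternoon tight.

I will run the first load for three periods at 15 cycles per second and the second for three periods at 10. The third gets six periods at whichever rate left the smaller coarse tail, or at 15 if they tie. I am unsure which rate will win, but fairly confident that longer grinding will help with diminishing returns. The five panel loads then get the finest of those three programs, with the shorter one winning any tie.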